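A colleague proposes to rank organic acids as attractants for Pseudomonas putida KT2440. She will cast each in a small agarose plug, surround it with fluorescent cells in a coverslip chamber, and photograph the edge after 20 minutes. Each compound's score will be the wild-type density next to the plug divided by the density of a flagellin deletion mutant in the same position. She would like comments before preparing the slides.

The change that matters most is the denominator. The score assumes that cells without flagella lie evenly all the way to the gel. For E. coli ∆fliC loaded around an agarose plug in a shallow chamber, that is false: the adjoining zone is empty of them at 20 minutes. The same behaviour has not been established for P. putida, but if it occurs, even an inert compound could score highly, and a few stray mutant cells could decide the ranking. I would begin with the following procedure.

1. Pair each acid plug with a buffer-only plug, and load both with the same wild-type suspension. These reference cells can swim to the edge but have no added attractant to draw them there.

2. If a swimming mutant that cannot sense the acid exists in the same background, run it at the acid plug. This is the role that ∆tsr fills in E. coli serine assays.

3. Keep plug volume, agarose concentration, buffer pH, drying time, chamber depth and loading method constant.

4. Check the flagellin mutant by loading it and its parent around separate buffer-only plugs. Photograph both edges straight away and at 20 minutes. Focus from the bottom glass to the top to locate the real gel boundary and any cells outside the usual plane.

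5. If there is a vacant band, measure it in these chambers instead of borrowing a width from elsewhere. Do not score it as avoidance, and omit it from fluorescence ratios, since a region without cells cannot report on them.

6. Count cells in a fixed band measured from the real boundary. Calculate the score as wild-type density at the acid plug divided by wild-type density at the buffer plug.

I recommend going ahead with the screen and ranking the compounds on this revised score.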